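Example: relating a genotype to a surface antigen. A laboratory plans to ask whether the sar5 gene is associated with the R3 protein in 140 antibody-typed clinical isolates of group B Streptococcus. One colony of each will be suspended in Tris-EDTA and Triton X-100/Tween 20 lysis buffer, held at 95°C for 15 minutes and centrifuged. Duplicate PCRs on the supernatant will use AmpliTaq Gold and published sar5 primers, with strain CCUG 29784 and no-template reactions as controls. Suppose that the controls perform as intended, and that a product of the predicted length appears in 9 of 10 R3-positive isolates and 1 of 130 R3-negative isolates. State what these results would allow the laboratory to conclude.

Let's walk through what touches the DNA. Heat and detergent lyse streptococci incompletely, but a colony supplies far more template than we need. EDTA binds magnesium, but is diluted in the reaction, and Taq tolerates these nonionic detergents well. An occasional poor lysate could explain the one R3-positive isolate without a product, but nine successes argue against general failure.

Could the primers amplify something else in these crude lysates? The hot-start enzyme limits mispriming, and our 129 negative isolates show that the ordinary streptococcal background doesn't give this band. To create the association, a wrong product would need both the predicted length and a distribution that tracks R3. That is unlikely, although a stray product could account for one isolate.

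We can therefore conclude that sar5 carriage is strongly associated with R3 expression in this collection, at 90% of R3-positive isolates against about 0.8% of R3-negative ones, with agreement in 138 of 140. This supports sar5 as the candidate gene, although proving that it encodes R3 would take expression or knockout work. We would retype and sequence the two discordant isolates, which could reflect primer-site variation, an unexpressed gene or a testing error, without overturning the association.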